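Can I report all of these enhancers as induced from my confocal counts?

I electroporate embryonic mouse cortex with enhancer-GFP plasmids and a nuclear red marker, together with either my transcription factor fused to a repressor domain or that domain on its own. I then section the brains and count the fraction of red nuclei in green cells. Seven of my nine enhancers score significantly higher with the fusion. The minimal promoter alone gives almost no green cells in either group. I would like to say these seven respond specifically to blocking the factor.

Each count combines an enhancer's own response with any general effect of the fusion on the cells, whether you use a microscope or a cytometer. That general effect can raise unrelated enhancers a few-fold while a bare promoter stays dark. Its size in cortex needs measuring. Repeat with a detectably active enhancer from an unrelated cortical cell type that your factor does not control, using the same backbone and both effectors. Divide each candidate's fold change by this reference's. Claim specificity only for significant increases whose ratio clearly exceeds 1 in two independent experiments, and report the rest as indistinguishable from background.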